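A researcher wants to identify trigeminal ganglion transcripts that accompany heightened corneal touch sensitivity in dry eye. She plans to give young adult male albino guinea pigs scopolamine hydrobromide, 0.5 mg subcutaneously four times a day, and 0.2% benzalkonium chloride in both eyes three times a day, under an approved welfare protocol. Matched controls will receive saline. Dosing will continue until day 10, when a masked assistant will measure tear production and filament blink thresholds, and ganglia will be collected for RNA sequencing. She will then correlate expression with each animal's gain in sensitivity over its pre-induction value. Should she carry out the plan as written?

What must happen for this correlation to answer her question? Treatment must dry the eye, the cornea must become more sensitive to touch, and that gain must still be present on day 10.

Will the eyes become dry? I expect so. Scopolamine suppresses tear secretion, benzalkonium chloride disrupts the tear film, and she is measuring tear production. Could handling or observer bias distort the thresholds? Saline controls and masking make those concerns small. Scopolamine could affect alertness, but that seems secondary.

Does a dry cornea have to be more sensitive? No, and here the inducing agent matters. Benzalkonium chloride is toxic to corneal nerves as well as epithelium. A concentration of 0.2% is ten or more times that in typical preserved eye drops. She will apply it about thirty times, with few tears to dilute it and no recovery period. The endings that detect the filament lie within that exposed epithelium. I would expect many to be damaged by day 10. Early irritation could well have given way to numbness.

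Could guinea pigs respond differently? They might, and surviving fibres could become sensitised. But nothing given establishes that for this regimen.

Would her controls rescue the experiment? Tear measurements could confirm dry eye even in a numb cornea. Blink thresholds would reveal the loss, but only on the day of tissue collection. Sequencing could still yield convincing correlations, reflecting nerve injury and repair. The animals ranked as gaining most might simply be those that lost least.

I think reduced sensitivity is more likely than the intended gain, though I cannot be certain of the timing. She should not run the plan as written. Is the fault in the regimen or in the date? None of her controls can say. Saline animals show what normal looks like, masking removes bias, and tear production would be low whether the cornea was numb or tender. Every measurement stops on day 10, so she would never see what comes next.

Can I deduce what comes next? No, and continued exposure to a nerve toxin would even suggest lasting numbness. Experimental findings in this model suggest otherwise. Around day 10 the corneas are oedematous, sometimes ulcerated, and almost unresponsive, probably from acute injury. By about day 21, on the same dosing, those lesions have mostly resolved and the still dry cornea has become hypersensitive. The evidence comes from small groups, and the day of the switch is not established.

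What should she do, then? She should continue both scopolamine and benzalkonium chloride at the planned doses to about day 21, treating early numbness as expected. Her welfare protocol needs to cover the longer course, with veterinary checks for worsening ulcers. On day 21 she should confirm that the corneas have largely healed and that treated animals blink to longer filaments than both their own baseline and the controls. If so, she can collect the ganglia. If not, she should review welfare and retest later.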